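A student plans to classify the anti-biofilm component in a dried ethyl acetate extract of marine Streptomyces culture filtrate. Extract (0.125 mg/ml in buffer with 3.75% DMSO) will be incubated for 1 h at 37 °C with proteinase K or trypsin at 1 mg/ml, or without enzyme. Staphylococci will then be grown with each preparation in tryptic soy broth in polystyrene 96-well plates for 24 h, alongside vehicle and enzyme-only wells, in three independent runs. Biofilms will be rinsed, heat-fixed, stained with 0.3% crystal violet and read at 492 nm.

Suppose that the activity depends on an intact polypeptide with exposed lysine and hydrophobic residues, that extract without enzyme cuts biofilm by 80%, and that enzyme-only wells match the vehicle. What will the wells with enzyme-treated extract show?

Let's follow the polypeptide from the filtrate to the plate reader. Ethyl acetate leaves most large proteins in the water, but our extract cuts biofilm by 80%, so enough active material has survived extraction, drying and redissolving. The no-enzyme sample also shows that it survives the hour at 37 °C without being lost to the tube.

Next it meets the protease, and we might worry that DMSO protects it by inhibiting the enzyme. However, both enzymes tolerate 3.75% DMSO well, and we have eight times as much enzyme by mass as total extract. Inhibition would have to be nearly complete to matter. Trypsin has exposed lysines to cut after, and proteinase K has exposed hydrophobic residues. A cyclic or D-amino-acid-rich peptide could resist, and Streptomyces does make those, but that is an additional property we have no evidence for here. With accessible sites and this much enzyme, we expect cleavage, and since activity needs the intact chain, the fragments are inactive.

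Now everything goes into the broth, including the enzyme. Proteases can themselves strip protein-rich staphylococcal biofilms, which would make a destroyed inhibitor look as though it had survived. But our enzyme-only wells match the vehicle, so that is not happening with these strains at this dose. The fragments add negligible food beside tryptic soy broth. Rinsing then removes the soluble material and loose cells, and crystal violet stains what remains attached. Reading at 492 nm is off the dye's peak, which lowers the signal across all wells without changing their order.

We should therefore see biofilm restored to about the vehicle level with either proteinase K or trypsin treatment. Those wells will stain strongly, at roughly five times the blank-corrected signal of wells with undigested extract, and the student will correctly classify the active component as proteinaceous.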